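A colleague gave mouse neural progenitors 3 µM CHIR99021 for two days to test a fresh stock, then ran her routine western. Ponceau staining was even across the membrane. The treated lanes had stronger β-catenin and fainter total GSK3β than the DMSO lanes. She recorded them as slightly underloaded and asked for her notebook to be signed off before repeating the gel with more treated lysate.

Adding lysate would create a loading error, since Ponceau already shows even lanes. CHIR99021 can deplete GSK3β protein as well as inhibit it, as in SH-SY5Y cells given 10 µM for a day, so this band need not match DMSO. She should divide each band by its lane's Ponceau signal, compare with vehicle, and accept the stock if β-catenin rises beyond vehicle variation. Any phospho-Ser9/total ratio needs both components shown, because a shrinking total raises it without extra phosphoprotein. Independent cultures will tell her whether the decrease is reproducible in these progenitors.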